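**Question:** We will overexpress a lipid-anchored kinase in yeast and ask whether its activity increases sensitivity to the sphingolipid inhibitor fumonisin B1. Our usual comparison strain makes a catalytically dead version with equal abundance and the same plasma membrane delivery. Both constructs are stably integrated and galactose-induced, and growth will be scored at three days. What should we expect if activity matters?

**Best answer:** Plasmid loss would be the customary worry, but your constructs are integrated. More interesting is that you are loading a compartment while disturbing it, so delivery alone could affect growth. Fly geneticists meet this when a rescue driver itself worsens a defect, possibly through gene disruption, and their controls lack the driver.

In yeast, fumonisin makes even inert membrane-anchored GFP form puncta and inhibit growth, while soluble GFP escapes. That is why α-synuclein can look falsely specific beside soluble controls.

Such a false contrast needs unequal membrane loads, and yours are equal. Both strains may suffer, but if catalysis adds sensitivity, the active strain should retain a smaller fraction of its untreated growth. Go ahead with your usual pair.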